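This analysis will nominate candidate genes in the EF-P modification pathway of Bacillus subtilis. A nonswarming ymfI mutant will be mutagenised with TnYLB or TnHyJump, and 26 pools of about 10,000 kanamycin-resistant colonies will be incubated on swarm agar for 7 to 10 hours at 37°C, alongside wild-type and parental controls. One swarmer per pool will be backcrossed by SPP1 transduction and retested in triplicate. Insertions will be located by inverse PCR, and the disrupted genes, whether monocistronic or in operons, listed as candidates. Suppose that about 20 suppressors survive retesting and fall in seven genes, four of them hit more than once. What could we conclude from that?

I start with why a knockout would restore swarming. YmfI performs the final reduction of the EF-P modification, and without it EF-P carries an inhibitory intermediate. Blocking an earlier step should relieve that inhibition, so the selection can find upstream enzymes. Backcrossing ties suppression to the insertion, and repeat hits from separate pools are independent evidence.

What the backcross cannot tell me is which gene is responsible. An insertion in an operon can reduce expression of the genes downstream, and TnHyJump's outward-facing promoter can also increase a neighbour's expression. Both effects travel with the transposon and reproduce in every retest. Repeat hits do not exclude them, because any insertion in an upstream gene may silence the same downstream one. With so many B. subtilis genes in operons, one or two of seven being bystanders is a realistic rough estimate, and the responsible gene might be absent from the list.

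I also wonder about suppressors that bypass EF-P or affect precursor supply. These would be legitimate hits without encoding modification enzymes, which is acceptable at the nomination stage. As for completeness, 260,000 colonies cover the nonessential genome well, but only about 20 suppressors were sampled. Three single hits suggest that a few loci remain, and essential or redundant genes would be missed.

I would conclude that insertions at up to seven loci suppress the ymfI swarming defect, with the repeatedly hit ones the strongest leads. Monocistronic hits reasonably nominate the disrupted gene, but operon hits nominate that gene together with its downstream partners, so I would list those too. To assign each, I would make an in-frame deletion in the ymfI background and check that an ectopic copy abolishes swarming again. Pathway membership then needs evidence of altered EF-P modification, ideally by mass spectrometry.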